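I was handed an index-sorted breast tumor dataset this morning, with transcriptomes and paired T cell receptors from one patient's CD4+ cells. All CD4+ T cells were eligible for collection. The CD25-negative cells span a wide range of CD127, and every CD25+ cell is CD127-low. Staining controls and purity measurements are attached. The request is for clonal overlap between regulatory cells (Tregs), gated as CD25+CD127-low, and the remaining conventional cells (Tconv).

A two-way split can mislead in breast tumors when the conventional group contains CD25+CD127+ cells. Those can carry the activated Treg program, including FOXP3, CCR8, LAYN and CTLA4, and their shared clones then get counted as crossing lineages. Here, every CD25+ cell is CD127-low, and the sort did not exclude any CD4+ subset. CD127 staining evidently worked, given its spread among the other cells. The conventional group is therefore already CD25-negative, and I can use the two groups as requested.

1. I'll remove poor-quality wells and likely doublets, then join each remaining cell's surface record to its transcriptome and receptor.

2. I'll make the routine identity check, expecting FOXP3 and CTLA4 in Tregs and more CD40LG, TCF7 and ANXA1 in Tconv. Any cells in the Treg gate with little FOXP3 and abundant CXCL13, PDCD1 and IFNG will be flagged as uncertain.

3. I'll define clones by matching paired receptor chains. Dividing each clone's cell count by its group's total gives its frequency, t in Tregs and c in Tconv.

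4. I'll calculate Morisita–Horn similarity as 2Σtc/(Σt² + Σc²), summing over all clones and entering zero wherever a clone is absent.

5. I'll add up t for the shared clones, which tells me what fraction of Tregs have a clonal relative among the sampled Tconv.

6. I'll weigh the shared clones against the purity measurements. Contamination of 1–3% could account for a clone that dominates one group and barely appears in the other.

My report will give the single Treg–Tconv comparison with both cell totals, since sparse sampling can miss shared clones. Any sharing that survives these checks indicates common ancestry in this patient, although it cannot tell me which cell type arose from which.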